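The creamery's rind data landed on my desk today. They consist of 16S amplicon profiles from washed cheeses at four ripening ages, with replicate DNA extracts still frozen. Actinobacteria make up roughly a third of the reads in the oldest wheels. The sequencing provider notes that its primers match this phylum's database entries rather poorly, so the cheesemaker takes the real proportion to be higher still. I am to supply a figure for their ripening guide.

It could just as well be lower. Mismatched templates still gain ground if they amplify better than the rind's average, and a database tally can't tell me that.

I'll thaw the same extracts, measure Actinobacteria and total bacteria by qPCR, and divide the read fraction by the resulting copy fraction. Beyond replicate noise, anything over one suggests inflation and anything under suggests loss. A large gap deserves a shotgun check, as qPCR can also mislead. I'll also compare weighted primer scores with raw mismatch counts, which tentative evidence suggests may fit reads better.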